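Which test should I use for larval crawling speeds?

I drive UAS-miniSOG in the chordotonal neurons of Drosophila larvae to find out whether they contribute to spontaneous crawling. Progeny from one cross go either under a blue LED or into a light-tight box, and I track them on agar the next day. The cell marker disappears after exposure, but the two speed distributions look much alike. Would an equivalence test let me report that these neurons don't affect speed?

An equivalence test could show that your groups are alike, but they could be alike because both are defective. Your comparison measures only what illumination adds. If expression has already compromised the neurons, killing them may change little, however many larvae you track.

This can happen in C. elegans, where miniSOG in touch neurons can impair crawling in darkness. The check there is to compare dark carriers with transgene-free worms, using undisturbed hermaphrodites on food. Findings vary between labs and may not extend to flies, so test your own stock.

1. Choose conditions where losing chordotonal function shows. Fix larval age, agar and temperature, and exclude vibration and stray light. Include a chordotonal mutant with a known crawling defect.

2. Track carriers and background-matched larvae without the transgenes, giving each both LED and box treatments. Driver-only and UAS-only larvae help trace any defect.

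3. Calculate boxed carrier speed minus boxed noncarrier speed first. This transgene effect decides whether your original control is usable. Judge it by crawling, since a larva that startles normally could still be slow.

4. Calculate the light effect as exposed noncarriers minus boxed noncarriers. Subtract that from the exposed-minus-boxed difference in carriers to get the added ablation effect. Give confidence intervals for all three effects, accounting for plate and day.

5. Read the pattern. Slow boxed carriers make your null inconclusive. They don't prove neuronal involvement, because insertion site or background could be responsible, so try another insertion or weaker expression. If both carrier groups match noncarriers and the mutant is slow, your null is meaningful.

6. Confirm by silencing reversibly with ACR1 in retinal-fed larvae, comparing green light (about 520 nm) with red (630 nm). Include no-retinal and no-expression controls, and check that stock's baseline too.

If neither the transgenes nor light alone alters crawling, go ahead with your equivalence test.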